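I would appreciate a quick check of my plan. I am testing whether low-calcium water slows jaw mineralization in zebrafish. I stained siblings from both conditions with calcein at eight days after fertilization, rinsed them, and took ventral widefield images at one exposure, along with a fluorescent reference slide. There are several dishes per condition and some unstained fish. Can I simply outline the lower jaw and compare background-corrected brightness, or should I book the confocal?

Your fish are eight days old, so the simple outline is appropriate. Whole-jaw measurements become misleading from about four weeks, when the skin develops breeding tubercles. Their dead caps take up calcein, lose that signal on shedding, and stain again one to two weeks later. Those older fish need the tubercles excluded by depth or position. Your larvae have not formed any, so go ahead with the widefield images.

1. Hide the treatment labels and check that the jaws are level, in focus and unsaturated.
2. Outline each lower jaw using the same landmarks.
3. Measure a nearby background area, away from other bones and any dye in the gut.
4. Calculate F = (mean jaw − mean background) / mean reference.
5. Subtract the average F of the matching unstained fish to allow for autofluorescence.
6. Compare conditions with the dish as the replicate.

Record body length too, since generally delayed larvae also have less bone. A lower value can then be read in the usual way, as less calcein-labeled mineral.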